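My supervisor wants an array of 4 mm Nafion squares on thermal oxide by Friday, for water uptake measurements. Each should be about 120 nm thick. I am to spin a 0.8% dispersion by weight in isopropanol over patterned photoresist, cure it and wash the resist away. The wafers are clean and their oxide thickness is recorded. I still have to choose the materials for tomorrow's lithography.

Most people would reach for 1–2 µm resist, reasoning that ten times the film is plenty. I cannot assume that, because my dispersion is only about 0.3% solids by volume, making the wet layer roughly 40 µm deep. It could dry across low walls as one skin and rip during liftoff. I will start with 15–20 µm of AZ 4620, so each square can become isolated in its own well while still fluid. Support is limited to one group's practice, so I will inspect a trial piece for lost or connected squares.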